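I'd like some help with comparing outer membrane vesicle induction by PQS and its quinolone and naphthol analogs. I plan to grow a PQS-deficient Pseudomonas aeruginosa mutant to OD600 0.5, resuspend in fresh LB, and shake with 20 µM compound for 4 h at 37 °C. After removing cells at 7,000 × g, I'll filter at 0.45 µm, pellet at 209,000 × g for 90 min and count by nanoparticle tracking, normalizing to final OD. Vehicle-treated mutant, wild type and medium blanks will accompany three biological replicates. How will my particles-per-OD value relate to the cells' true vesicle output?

Nanoparticle tracking counts any particle of the right size, so membrane fragments from lysed cells would be scored as vesicles if they passed your filter and pelleted. With membrane-active compounds, that deserves a moment's thought, particularly because lysis would also lower the OD you divide by.

For it to distort your comparison, though, the compounds would have to cause appreciably more lysis than vehicle does. Your 20 µM dose is within the range of PQS that wild-type cultures produce themselves, and you are giving it for only four hours to dense, growing cells in rich medium. P. aeruginosa also tolerates small hydrophobic molecules well, thanks to its restrictive outer membrane and efflux pumps. I can be less certain of the analogs than of PQS, but there is little reason to expect related compounds to be lytic at this dose, and substantial killing would show in the final ODs you already collect. Background lysis and handling debris are represented in the vehicle control.

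Your blank-corrected particles per OD should therefore be a good relative measure of net vesicle output. It will probably fall below the absolute number released, because filtration and pelleting lose some vesicles and tracking misses the smallest. Those losses should be broadly similar across samples processed together. Keep the camera and detection settings fixed, and report each compound as fold change over the vehicle-treated mutant, with wild type as the physiological benchmark.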